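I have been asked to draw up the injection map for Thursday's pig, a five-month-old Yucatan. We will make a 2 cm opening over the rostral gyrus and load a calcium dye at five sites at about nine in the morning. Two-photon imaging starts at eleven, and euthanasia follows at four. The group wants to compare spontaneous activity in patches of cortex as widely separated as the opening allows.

Spreading sites across the opening is the usual layout, and its flaw is assuming that the hole keeps framing the same cortex. When a young Yucatan grows for a month or more, skull remodeling buries the lateral side, so I would inject medially and seek missing sites under the lateral rim. But we image two hours after injecting, and bone cannot remodel that fast. I will spread the sites as usual, one central and four around it, avoiding vessels and leaving clearance for the objective.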